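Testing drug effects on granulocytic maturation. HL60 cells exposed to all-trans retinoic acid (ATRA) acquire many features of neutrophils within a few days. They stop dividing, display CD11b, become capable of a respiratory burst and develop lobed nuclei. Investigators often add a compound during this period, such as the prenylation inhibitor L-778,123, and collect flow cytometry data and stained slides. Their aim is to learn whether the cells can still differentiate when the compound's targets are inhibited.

A compound can remove the visible signs of differentiation while leaving the underlying program active. Under continuous L-778,123, HL60 cells strongly induce granulocytic transcripts, yet show reduced surface CD11b, an impaired burst and almost no nuclear segmentation. The standard assays can thus point together to a block that does not exist. Growth arrest is equally uninformative, because the inhibitor alone causes it. The verdict should rest on mRNA, with washout as confirmation.

Begin with four cultures: untreated, compound alone, ATRA with vehicle, and ATRA with compound. Prepare the last two in duplicate. After 24 hours, wash the duplicates free of both agents and return them to fresh medium. This exposure is enough with 5 µM ATRA. With less, check that the washed vehicle culture differentiates, and resupply ATRA to both if it does not.

On Day 3, quantify ITGAM (CD11b), ITGB2 (CD18) and JAML by RT-qPCR, preferably with genes that ATRA normally lowers or does not affect. Validate the reference gene, since maturing cells contain less RNA and express ribosomal genes more weakly. Calculate ΔCt = Ct(target) − Ct(reference), then ΔΔCt = ΔCt(sample) − ΔCt(untreated), and finally fold change = 2^(−ΔΔCt). Assay surface markers and burst in both continuous and washed cultures, and treat nuclear shape as its own phenotype.

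The program is proceeding when the panel mirrors the ATRA control and rises far above the untreated and compound-only cultures. Washout should allow markers and burst to develop, although the nuclei remain unlobulated. Transcripts alone cannot demonstrate mature function, and washout alone cannot rule out a reversible arrest. A true block requires failed transcript induction in viable cells. As no cutoff has been validated, compare intermediate effects with the spread among independent experiments.

This behavior is documented for one inhibitor in one cell line, and its attribution to prenylation-dependent vesicle trafficking is inferred. Surface CD11b remains a sensible screen for other compounds, provided that negatives are checked by mRNA whenever trafficking might be disturbed.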